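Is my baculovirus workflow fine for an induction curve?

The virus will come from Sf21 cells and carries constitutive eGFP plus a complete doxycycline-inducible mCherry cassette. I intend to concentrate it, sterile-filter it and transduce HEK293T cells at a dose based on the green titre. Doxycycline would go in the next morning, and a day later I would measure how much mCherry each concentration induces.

Go ahead with the sterile filtration and titre the stock afterwards. Filtering concentrated baculovirus severely reduces delivery of passively loaded mCherry protein while barely affecting titre, so it matters when the red signal has to arrive ready-made inside the particles. Your mCherry is made by the HEK293T cells after you add doxycycline. The virus only has to deliver DNA, which filtered stocks do well and which your titre measures directly. Give every well the same dose of filtered virus and run the doxycycline series as planned.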